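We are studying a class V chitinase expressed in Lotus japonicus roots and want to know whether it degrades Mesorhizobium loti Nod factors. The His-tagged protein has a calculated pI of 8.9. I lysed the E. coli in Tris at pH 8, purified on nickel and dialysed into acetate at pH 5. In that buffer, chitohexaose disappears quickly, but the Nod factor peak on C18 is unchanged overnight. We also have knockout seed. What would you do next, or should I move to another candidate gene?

Stay with this gene for now. Your procedure can give a false negative on Nod factors even when chitohexaose is digested. Instability near the pI and an unsuitable assay pH are both plausible, so change the extraction, eluate handling and reaction buffer together.

1. Lyse cold in 50 mM sodium phosphate, 300 mM NaCl and 10 mM imidazole at pH 7.5. Wash the nickel resin in the same buffer with 20 mM imidazole.
2. Elute in 1.5 resin volumes of buffer with 600 mM imidazole, readjusted to pH 7.5.
3. Without delay, add an equal volume of glycerol and bring the pH to 7.0 with 500 mM sodium acetate, pH 4.0. This takes about 0.47 volumes, but establish the amount on blank buffer beforehand.
4. Estimate the concentration against BSA on a gel and use the protein fresh. Omit dialysis, since the assay dilutes the imidazole strongly.
5. Set up 100 µL containing 25 mM potassium phosphate at pH 7.0, 0.5% DMSO, 10 µg/mL BSA, 60 µM Nod factor and 0.25 µg/mL enzyme. Incubate for 12 hours at 37 °C, with a matched empty-vector preparation in parallel.
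6. Extract with 100 µL n-butanol, dry the upper phase and take it up in minimal DMSO.
7. Run it on C18 in 35% acetonitrile with 40 mM ammonium acetate, and identify acylated products by mass spectrometry.

These conditions are known to work for only one chitinase, and some relatives work at pH 5. If the substrate survives, test one fresh batch at pH 5, 6 and 7, add more enzyme with matched imidazole controls, and try differently substituted Nod factors.

If you see cleavage, shorten the reactions to stay under 25% conversion, fit v = Vmax[S]/(Km + [S]) and take kcat = Vmax/[E]. Batches can vary widely, so use three independent purifications. Then ask whether your knockout roots degrade less Nod factor than wild-type roots.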